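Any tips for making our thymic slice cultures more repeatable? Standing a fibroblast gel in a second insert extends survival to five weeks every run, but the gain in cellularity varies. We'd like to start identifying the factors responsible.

I'd standardise the fibroblast gel first, since its output depends on cell number, passage and contraction. Bank one large, mycoplasma-tested batch and thaw a vial per run. Start around 200,000 cells per mL in 2 mg/mL collagen, cast two days ahead, and fix the gel volume, serum lot and feeding schedule. Photograph the gels to track contraction.

For the slices, match donor age and thickness, and pair neighbouring slices with and without fibroblasts, using at least three per condition. Count live CD45-positive cells with counting beads and normalise to starting slice area. Variation within runs points to slices or counting, while variation between runs suggests donors or gels.

Over weeks, fibroblasts can also reach a neighbouring standing insert, where they could inflate total counts or support slices by contact. This may not happen in your setup, so check with GFP-labelled fibroblasts, since dyes fade. Inspect the well floor and slices weekly and before lifting. If cells cross, try hanging inserts or fresh plates at each feed, then recheck separation and survival.

Before hunting factors, compare the live gel with an empty gel and 50% filtered conditioned medium, replaced every day or two. Use survival as your main readout, since it's already reliable. If conditioned medium works, freeze one large pool, test heat treatment and size fractions, then profile the active fraction by cytokine array or mass spectrometry, using serum-free collections. FGF7, FGF10, SCF, CXCL12 and IL-6 are sensible candidates to block and add back.

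If it fails, try filtered medium from the co-culture, because the fibroblasts may need signals from the thymus. The factors could also be unstable, or the benefit may need contact.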